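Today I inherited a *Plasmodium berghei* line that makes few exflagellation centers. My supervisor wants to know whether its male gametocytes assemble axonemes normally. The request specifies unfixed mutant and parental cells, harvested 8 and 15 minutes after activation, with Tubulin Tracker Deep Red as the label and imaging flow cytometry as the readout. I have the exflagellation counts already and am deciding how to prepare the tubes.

I will stain directly, handling both lines identically. Poor entry of this dye is a concern in intact ookinetes around 24 hours, where a short lysophosphatidylcholine exposure can help. My cells are only minutes past activation, and activating males take up the probe unaided, so I have no reason to permeabilize them. Reports on stage-dependent uptake are limited and inconsistent, so I will check that parental males show their axonemes. Then I can compare patterns as planned and verify any defect in fixed cells.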